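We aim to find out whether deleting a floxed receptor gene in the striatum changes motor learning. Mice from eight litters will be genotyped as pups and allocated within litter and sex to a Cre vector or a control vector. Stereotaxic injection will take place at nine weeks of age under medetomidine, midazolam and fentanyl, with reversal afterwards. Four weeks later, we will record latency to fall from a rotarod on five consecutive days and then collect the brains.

**Anaesthetic considerations.** This drug combination dictates the calendar when mice are treated in their first two days of life, because at that age successful reversal can be followed by death 12-24 hours later. At nine weeks, our mice will be adults, for which it is an established anaesthetic. Surgery will therefore proceed on the planned dates at the approved doses. Animals will receive the normal warming and postoperative checks, together with pain relief that remains effective after opioid reversal.

**Statistical model.** Each mouse will contribute one mean latency per day. A mixed model will include vector, day, their interaction and sex as fixed effects, with mouse nested within litter as a random effect. The vector-by-day interaction will test whether learning differs, and estimates will be presented with confidence intervals. Both groups undergo identical anaesthesia and surgery, so those exposures are balanced.

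**Exclusions.** A colleague who has not seen the behavioural scores will verify striatal expression. We will report all missed targets and perioperative losses, and repeat the analysis with mistargeted mice included.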